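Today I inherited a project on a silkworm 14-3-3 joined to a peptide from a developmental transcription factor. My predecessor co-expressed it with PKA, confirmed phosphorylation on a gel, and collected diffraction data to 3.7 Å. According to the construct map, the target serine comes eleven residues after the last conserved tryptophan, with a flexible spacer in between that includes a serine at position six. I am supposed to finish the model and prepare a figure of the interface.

That serine at position six catches my eye, because the motif's arginines follow just after it. Read backwards, it resembles a normal site. Overexpressed PKA may phosphorylate it, and 14-3-3 could then hold the spacer in reverse. Neither the gel nor a well-fitting borrowed peptide would reveal this.

What can each candidate reach? At roughly 3.5 Å per residue, position six can lie up to 21 Å from the tryptophan, and position eleven about 38 Å. I need maps calculated without peptide, and alpha-carbon distances from every nearby tryptophan, symmetry copies included. If all are well beyond 21 Å, the spacer serine is out. Otherwise both survive, since tethers can loop.

The deciding work is then to follow the connection and count what it holds. An unbroken path with room for only six residues favors the spacer. For each groove, I will build both candidates both ways and compare omit density, connectivity and bulky side chains after identical refinement.

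Nobody knows how common this is, and the intended site remains my first hypothesis. Changing the spacer serine to alanine would test it. If I cannot decide, the figure must say so.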